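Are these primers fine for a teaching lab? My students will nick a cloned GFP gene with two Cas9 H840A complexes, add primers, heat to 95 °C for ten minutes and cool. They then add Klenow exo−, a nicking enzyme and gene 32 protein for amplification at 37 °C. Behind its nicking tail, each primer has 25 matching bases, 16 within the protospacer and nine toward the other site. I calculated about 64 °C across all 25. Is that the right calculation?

It is, for your protocol. You would score the nine inner bases separately if Cas9 were still sitting on the DNA during amplification. There it seems to cut first copies short, so each primer's 3′ overhang needs its own Tm above 50 °C. Your ten minutes at 95 °C denatures Cas9 and releases the DNA before Klenow goes in. Copies can run through the entire opposite primer site, making all 25 bases available. Keep your calculation, order the primers and include the usual no-template control.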